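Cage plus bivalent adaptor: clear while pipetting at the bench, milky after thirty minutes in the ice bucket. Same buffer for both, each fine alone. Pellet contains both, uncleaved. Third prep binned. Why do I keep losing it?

The ice may be the problem. A many-site particle with a bivalent partner can precipitate in the cold and redissolve intact at room temperature. Yours may or may not, so warm a milky aliquot, then chill it again.

If it clears and reclouds, stay at room temperature, or redissolve the cold pellet in room-temperature buffer, checking the supernatant for cage before discarding it. Keep spins, gel filtration and fractions at room temperature too. Confirm single cages by negative stain, since a clear solution can hide aggregates.

If it stays milky, most likely the adaptor is crosslinking your cages. Each cage has many sites and each adaptor has two ends, so they build a network that precipitates. The other candidate is electrostatic association if your salt is low. Before making another full prep, set up 10 µl mixtures at 0.1, 0.5, 1, 5 and 10 adaptors per cage site, one series on ice and one at room temperature. Cloudiness that peaks at intermediate ratios means crosslinking. If 300 to 500 mM NaCl clears them, raise the salt and check that binding survives.

For crosslinking, dilute the cage to about 0.1 mg/ml and add it slowly, with mixing, into a fivefold to tenfold excess of adaptor over sites, so that sites fill before they can be bridged. Remove free adaptor by gel filtration and use the complex promptly, as bridges can form again once the excess is gone. If it still precipitates, the dependable fix is a monovalent adaptor, with one binding end deleted or mutated.

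Keep the next pellet even if warming fails. The protein may well still be folded, and excess adaptor or a monovalent competitor can often redissolve it.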